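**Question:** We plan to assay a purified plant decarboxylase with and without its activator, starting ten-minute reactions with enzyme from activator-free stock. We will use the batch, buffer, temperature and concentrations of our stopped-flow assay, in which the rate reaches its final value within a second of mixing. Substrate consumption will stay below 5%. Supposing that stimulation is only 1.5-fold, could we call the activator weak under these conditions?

**Best answer:** Substrate depletion is the usual objection to a small ratio, but below 5% consumption it will hardly matter.

You are also measuring a response soon after its trigger, when a slow response can pass for a feeble one. Prion-infected brain slices from normal mice, for instance, look undamaged if examined on the timetable of faster, protein-overproducing slices. Among enzymes, *Trypanosoma brucei* S-adenosylmethionine decarboxylase appears to respond slowly even to millimolar putrescine, so both arms get two hours at 37°C before substrate to avoid understating stimulation.

That error requires activation to be unfinished for an appreciable part of the assay. Yours finishes within one second out of six hundred, so practically all the product comes from fully activated enzyme. Start with enzyme as planned, without preincubation, and divide the blank-corrected rates. A reproducible 1.5-fold would mean weak stimulation under your conditions.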